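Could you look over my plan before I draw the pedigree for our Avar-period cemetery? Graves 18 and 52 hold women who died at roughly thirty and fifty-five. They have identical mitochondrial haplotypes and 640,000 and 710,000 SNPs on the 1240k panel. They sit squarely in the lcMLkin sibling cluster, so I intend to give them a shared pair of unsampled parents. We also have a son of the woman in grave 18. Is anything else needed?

Yes, confirm all your first-degree calls along the chromosomes before drawing. An inflated k0, the estimated unshared fraction, can put mother and daughter squarely in that cluster at your coverage. Its frequency is unmeasured, and the tree may show no conflict.

Run GLIMPSE on each individual, then ancIBD, and plot segment count against total length above 12 cM. Near-complete sharing in few segments favours mother and daughter. Around three quarters in more segments favours sisters.

Next, map pseudo-haploid mismatch in 1 Mb bins. With b as your unrelated average, broaden the bins until sqrt(p(1−p)/n), for n SNPs at rate p, falls well short of 0.25b. Sisters show extended runs at 0.5b, 0.75b and b, whereas mother and daughter show only the middle level. Use secure pairs with comparable coverage as references.

Follow these results if they concur, and otherwise leave the type open. The son helps too: barring inbreeding, which runs of homozygosity can reveal, his being a full sibling of grave 52 would make grave 18 her mother, despite dying younger.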